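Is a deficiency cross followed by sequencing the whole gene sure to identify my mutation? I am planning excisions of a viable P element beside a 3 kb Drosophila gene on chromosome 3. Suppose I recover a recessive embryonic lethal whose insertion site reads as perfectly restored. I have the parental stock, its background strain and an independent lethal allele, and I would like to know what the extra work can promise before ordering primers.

No, it is not sure to identify the mutation. The cross tests whether the lethality maps to the region, and sequencing is a workable way to find candidates. Without them, though, you could discard a real allele as a background hit. A line with a restored site can carry a tiny indel 1–2 kb away. That evidence comes from just one insertion, at *acal*, and those indels may be lethal products of repair or merely incidental variants.

I would proceed in this order.

1. Cross both the lethal line and its parent to a deficiency covering the gene. If both give the expected viable offspring over the deficiency, outcross, and blame an unrelated mutation once the lethality recombines away from the locus. If only the excision fails, continue.
2. Cross it to your independent allele and to mutants in adjacent genes, because the deficiency may uncover several genes.
3. Put the line over a GFP balancer and prepare DNA from nonfluorescent embryos, which are the homozygotes.
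4. Sequence the full transcribed region and both flanks, about 5 kb in your case. Include every product that looks normal, since a routine gel cannot resolve a few bases.
5. Align the reads with the parent, background strain, reference assembly and other allele. With the reference alone, you cannot tell an old polymorphism from a new change.
6. Verify anything unique with an independent PCR, and call it a candidate. If nothing turns up, try a wider window first.
7. Attempt rescue with a transgene. Success ties the lethality to the region in the construct without identifying the responsible bases. Normal transcript levels would not show that the gene is intact.

Set up the cross before ordering primers. If only the excision fails to complement, keep it and sequence, even though the exact lesion may take longer to establish.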